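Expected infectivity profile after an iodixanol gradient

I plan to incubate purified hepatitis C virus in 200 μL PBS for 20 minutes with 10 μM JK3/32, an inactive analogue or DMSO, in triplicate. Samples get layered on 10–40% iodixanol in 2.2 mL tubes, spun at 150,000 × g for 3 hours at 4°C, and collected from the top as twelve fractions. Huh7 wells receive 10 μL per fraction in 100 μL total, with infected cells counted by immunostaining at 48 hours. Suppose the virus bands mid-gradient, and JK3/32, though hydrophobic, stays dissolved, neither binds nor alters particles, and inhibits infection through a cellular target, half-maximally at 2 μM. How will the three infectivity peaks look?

Because JK3/32 acts on the cells and leaves the particles untouched, it can lower a fraction's infectivity only by being present in that fraction. The question is therefore whether enough free compound could reach the virus band to inhibit infection in the wells, which would look like direct damage to virions.

The load contains 10 μM compound in 200 μL, and each fraction is roughly 180 μL. Adding 10 μL to a final 100 μL dilutes it tenfold, so even undiluted loading solution would give only 1 μM on the cells. For a simple inhibition curve with a midpoint of 2 μM, that means about one-third inhibition. Halving infection would require 20 μM in a fraction, twice the starting concentration, and even a 10% loss would require about 2 μM.

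Little will travel that far. A dissolved small molecule barely sediments in three hours at this force, and diffusion in the cold, viscous medium carries it roughly two or three millimetres, whereas the middle of the gradient lies more than a centimetre down. Hydrophobicity would matter if the compound precipitated or rode on particles, but both are excluded here. Collecting from the top may smear a little into later fractions, but even complete mixing of the tube would give only about 0.9 μM, or 0.09 μM in the wells, corresponding to roughly 4% inhibition. The actual exposure from an intact gradient should be far lower.

The three infectivity peaks should therefore be essentially superimposable, with the same mid-gradient position, height and width within assay scatter. JK3/32 will remain mainly in the top two or three fractions, where it might modestly suppress any trace of very buoyant virus, but the main peak will match those of the inactive analogue and DMSO.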